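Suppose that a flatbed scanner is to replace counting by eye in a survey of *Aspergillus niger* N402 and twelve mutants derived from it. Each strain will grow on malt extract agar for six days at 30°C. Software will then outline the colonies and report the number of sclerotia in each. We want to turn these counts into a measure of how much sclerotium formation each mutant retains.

Let P be the parent's mean count per colony and f the fraction a mutant retains. The mutant's expected count is M = fP, so f = M/P.

On these plain plates, expect P to be zero. Every value of f then predicts the same count, however good the scanner.

We must therefore raise P. Malt extract agar containing 1% (v/v) Triton X-100 makes N402 form sclerotia on all sides of its colonies. Spread about 25–100 conidia on each such plate, with the parent on the same batch. For mutants that grow adequately there, report M/P as relative Triton-induced formation.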